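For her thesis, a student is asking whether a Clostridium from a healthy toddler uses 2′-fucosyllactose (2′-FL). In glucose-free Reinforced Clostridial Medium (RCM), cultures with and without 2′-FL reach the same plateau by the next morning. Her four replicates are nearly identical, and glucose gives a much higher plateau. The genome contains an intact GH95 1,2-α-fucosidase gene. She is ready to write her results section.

**Question 1. What would a quick verdict of "non-user" get wrong?**

It would treat behaviour in one broth as a property of the organism. Clostridia can match their no-sugar controls in RCM yet consume 2′-FL in yeast-Casitone medium. Tight replicates merely repeat any bias, and glucose is metabolised without the extra proteins needed for 2′-FL. Her result is currently "undetermined". Support for the effect is slim, so only retesting will show whether it applies here.

**Question 2. Which experiment should she do next?**

Above all, she should add a second medium and find out whether the sugar disappears.

- She prepares RCM and yeast-Casitone medium (YCFA without its fatty acids) with 1% 2′-FL. Each gets no-sugar, glucose and uninoculated controls, and a known user.
- She records growth for 48 hours. For each medium, extra growth equals the curve area with 2′-FL minus the area without sugar, judged against the spread of replicates.
- She spots all supernatants on thin-layer plates next to uninoculated medium, 2′-FL, lactose and fucose. If lactose and fucose both build up, she has shown only cleavage. Fucose alone is consistent with lactose being used.
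- She checks whether acetate and butyrate exceed the no-sugar levels.

**Question 3. How should she interpret the outcome and the gene?**

Substrate loss with extra growth or fermentation in either medium establishes use, and she reports where and how much. Untouched substrate in both, when the known user consumes it, is "use not detected" under the listed conditions.

The gene alone does not prove use. Before pursuing a negative into further media, she checks both whether the enzyme has a secretion signal peptide and whether a fucosyllactose transporter, including its binding protein, is encoded. If either is present, she should change the medium before doubting the enzyme. If neither is, the enzyme has no evident access to the sugar, and a negative is expected.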